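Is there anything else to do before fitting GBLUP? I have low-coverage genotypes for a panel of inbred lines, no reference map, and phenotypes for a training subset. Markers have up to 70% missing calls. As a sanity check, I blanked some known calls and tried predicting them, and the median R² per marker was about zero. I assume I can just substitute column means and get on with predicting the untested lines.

Compare random forest imputation with means by cross-validated trait prediction, and let that decide. Your R² measures only genotype recovery. It is typically worst under heavy missingness, which is also where the predictive advantage over means tends to be greatest. The reason is unsettled, but GBLUP combines all markers, so tiny amounts of relationship information may accumulate.

Keep your markers, pool training lines and candidates, and exclude phenotypes. Initialize with means. Going from the most complete marker to the least, fit 100 regression trees to its observed calls using the other markers, and replace its gaps with unrounded predictions. After each pass, calculate sum((new − old)²)/sum(new²). When this first increases, use the preceding matrix. Otherwise, finish at ten passes. If that is too slow, try expectation maximization.

Now run GBLUP on the imputed and mean-filled versions with exactly the same repeated folds. Compare predictive correlations for each trait, including within subpopulations. Support comes mainly from modest cereal panels with random gaps, so you may gain nothing. Even a clear win would not make individual imputed calls trustworthy.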